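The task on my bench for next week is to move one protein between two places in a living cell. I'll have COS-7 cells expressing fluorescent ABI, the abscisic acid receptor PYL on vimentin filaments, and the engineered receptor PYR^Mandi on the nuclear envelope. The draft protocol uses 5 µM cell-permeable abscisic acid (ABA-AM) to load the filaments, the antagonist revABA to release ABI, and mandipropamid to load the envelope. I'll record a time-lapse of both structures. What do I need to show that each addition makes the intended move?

My concern is the first addition. At 5 µM, ABA-AM weakly induces ABI binding to PYR^Mandi in these cells, so the envelope would begin loading before I added its drug. If I just watched the brightest structure, I could miss that. The cause is unsettled, but I can measure the leak without knowing it.

First, I'll change the starting dose to 200 nM. That recruits ABI to PYL within ten minutes and keeps off-target binding below a tenth of complete binding. I don't know how much filament loading it will cost me, and my expression levels may call for another dose.

Second, I'll make cells with fluorescent ABI and just one anchored receptor, doing this for each of the two. Each kind gets vehicle, ABA-AM or mandipropamid in separate wells, at the doses and exposure times of the movie. I'll compare enrichment at the anchor across the three. I expect mandipropamid to do nothing detectable to PYL, but I want to see that in my assay.

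Third, if the wrong ligands match vehicle, I'll confirm it in cells with both receptors, measuring filaments and envelope together. If a wrong ligand recruits ABI, I'll first try less of it and check that its proper target still loads well enough to follow.

Fourth, I'll run the shuttle with 200 nM ABA-AM for 10 minutes, 20 µM revABA for 25 minutes and 200 nM mandipropamid for 10 minutes, adjusting for whatever the controls show. This gives selective shuttling in COS-7 cells, although weak cross-activation remains, so I'll plot both structures throughout. Mandipropamid goes last because I can't assume its step is reversible.

If no dose gives clear filament loading with a tolerable envelope signal, I'll replace the abscisic acid arm with the gibberellin system and redesign around losing ABI as the shared partner. If one does, I'll keep this pair and record the movie at that dose.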